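An immunologist used to HIV antibodies would expect macaques to reject a partly mouse antibody supplied by gene therapy. Yet such an antibody can keep working for months. The expectation may mislead because HIV antibodies are unusually heavily mutated, and so make a poor guide to others.

A microscopist enlarging trypanosomes in a swelling gel would expect their surface microtubules to spread by the gel's factor. They end up farther apart, probably because expansion depends on composition, although the reference spacing may be wrong. In each case, a yardstick from one class makes another seem more similar than it is.

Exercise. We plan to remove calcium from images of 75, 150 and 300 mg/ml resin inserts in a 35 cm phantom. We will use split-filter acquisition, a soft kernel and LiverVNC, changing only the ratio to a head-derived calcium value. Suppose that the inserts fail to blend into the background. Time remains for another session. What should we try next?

Solution. Iodine corresponds to the HIV antibodies and the gel, because the software's size correction takes its expectations from iodine. Calcium, whose ratio changes less, is therefore overcorrected. Unlike an expectation in someone's mind, this one alters the images and must be switched off.

Its direction has to be learned by measurement. Ratios rise with size in sequential 80/140 kV scans, where abdominal calcium stays bright and reads roughly a fifth low. In split-filter scans they fall, and the corrected ratio apparently nears or crosses one. Since calculated concentration depends on dividing by that ratio minus one, inserts can saturate black or white. More dose will not help.

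Scan the inserts at 20 and 35 cm, fitting low-energy against high-energy HU to establish the trend. Disable the iodine beam-hardening correction, enter the 35 cm slope, and select fat and resin as basis materials. Compare with a calcium-free insert, and lower the ratio if residuals rise with concentration, or raise it if they fall.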